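Four days after a mouse's heart attack, a fibroblast can contain the activation protein αSMA while its αSMA reporter remains dark. Most activated cells are missed at this stage, probably because the reporter trails the protein, so collecting fluorescent cells leaves much of the intended population behind.

In the retina, the Rx-cre driver can remove a gene throughout the nasal side while sparing patches elsewhere. Sections through those patches contain normal cells, which mask the gene's importance. Whether through timing or position, each tool covers only part of its supposed target.

**Exercise**

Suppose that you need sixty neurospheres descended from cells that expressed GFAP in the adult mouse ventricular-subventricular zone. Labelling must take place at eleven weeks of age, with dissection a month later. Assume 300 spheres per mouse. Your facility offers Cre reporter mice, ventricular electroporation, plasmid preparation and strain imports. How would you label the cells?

**Solution**

The job depends on reaching a particular minority, and a method can label a tissue convincingly while that minority grows on unmarked. With an electroporated GFAP-Cre plasmid, sphere founders would be left out like the dark fibroblasts and spared retinal patches, falsely suggesting that GFAP cells make no spheres.

A later harvest helps in the heart, and a different section helps in the retina, but here you need another method. Probably because it delivers from the ventricle, adult electroporation mostly labels the ependymal layer, giving transient 5–10-cell clusters and essentially no labelled spheres even eight weeks on.

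Obtain GFAP-CreERT2 reporter mice and induce about three with tamoxifen. Measure the labelled fraction, p, among full-sized spheres, and check self-renewal by passaging. You then need 60/(300 × p) mice, rounded up.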